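A small designed protein can stay helical at 90°C and still fail to bind its target. Possibly its helices are folded but misaligned, since a crosslink far from the binding motif can greatly improve affinity in such proteins. Designers therefore have to select on binding itself.

What I take from this reading is that passing an easy test of integrity leaves the harder test of function open.

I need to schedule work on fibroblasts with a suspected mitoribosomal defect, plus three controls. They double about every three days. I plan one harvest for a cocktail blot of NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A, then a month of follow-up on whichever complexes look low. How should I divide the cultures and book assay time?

My schedule lets the mere presence of a protein decide what gets tested further. Anything present but not working would drop out unexamined. A normal MT-CO2 band is my heat-stable fold, and complex IV activity is my binding. I could spend the month on complex I and miss half of a combined deficiency.

The protein-design story cannot tell me which band will mislead. It is a separate observation, from very few patients, that mtDNA-encoded MT-CO2 can hold steady in mitoribosomal disease while nuclear-encoded COX4 and enzyme activity fall.

I'll therefore expand all four lines now for enzyme assays, and book complex IV whatever the cocktail shows. I'll also reserve lysate for a separate COX4 membrane, since it runs near NDUFB8, and repeat the blots on independent harvests. Complex IV leaves my list only when activity and several subunits are normal.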